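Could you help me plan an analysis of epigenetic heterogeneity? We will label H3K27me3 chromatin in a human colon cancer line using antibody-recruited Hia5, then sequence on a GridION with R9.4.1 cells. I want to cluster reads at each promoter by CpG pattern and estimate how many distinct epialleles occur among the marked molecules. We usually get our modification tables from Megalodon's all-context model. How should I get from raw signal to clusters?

Change the CpG caller before clustering, or your epialleles could be calling errors. With 6mA added by Hia5 in vitro, that model's single-read CpG calls are barely better than chance, whereas nanoHiMe and nanopolish stay nearly as accurate. Good bisulfite agreement after averaging won't validate individual patterns.

Run nanoHiMe, coding log-likelihood ratios ≥ 1.5 as methylated, ≤ −1.5 as unmethylated, and everything between as missing. Identify marked molecules from its 50-bp 6mA windows. Then cluster those reads, measuring distances only over CpGs called in both members of each pair.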